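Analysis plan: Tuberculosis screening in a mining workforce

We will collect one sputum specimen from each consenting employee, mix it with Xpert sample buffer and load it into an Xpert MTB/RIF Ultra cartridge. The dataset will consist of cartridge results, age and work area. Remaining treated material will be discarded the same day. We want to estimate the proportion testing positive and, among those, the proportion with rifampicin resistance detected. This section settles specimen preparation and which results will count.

Specimens will be prepared exactly as the cartridge manufacturer directs.

The buffer does cause trouble when it is used with heat to extract DNA from tuberculosis cultures for Illumina sequencing. Those extracts fail library preparation even when yield is high, and neither precipitation nor CTAB purification rescues them. A project seeking a quick route to genomes would need something else, such as GenoLyse followed by ethanol precipitation and beads, checked against its existing extraction for mapping and depth.

Here, every result comes from the cartridge and the leftovers are thrown away. No library is made, so the failure cannot affect either estimate. The buffer is being used for its intended purpose, and there is no reason to add purification, a separate PCR or a sequencing comparison.

We will divide positive results by all valid results, and rifampicin-resistant results by positives with a determinate resistance call, giving 95% confidence intervals for both. Invalid, trace and indeterminate results will also be tabulated separately. Screening will proceed with the standard buffer and procedure.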